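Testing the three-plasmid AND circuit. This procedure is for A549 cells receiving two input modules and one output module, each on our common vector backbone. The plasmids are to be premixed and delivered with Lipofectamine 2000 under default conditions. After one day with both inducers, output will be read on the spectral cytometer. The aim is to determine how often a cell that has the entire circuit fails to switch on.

1. Give each module a distinct constitutive reporter, separate from the circuit output. Only about half of expressing cells detectably express all three plasmids, so scoring every fluorescent cell risks blaming the circuit for absent parts.
2. Use 2 µg of total DNA per million cells. Higher doses of DNA and lipid cost more without improving co-expression.
3. Transfect each plasmid alone. These samples supply the spectra for unmixing.
4. Set each reporter's gate on cells given the other two plasmids. This shows the background in that channel. Some cells below the gate may still express the module weakly, so record them as unconfirmed.
5. Acquire about twice as many expressing cells as the number of complete cells required, since roughly half will be excluded.
6. Before adopting a single marker, measure the share of its positive cells that show all three reporters. One marker is acceptable if the remainder is too small to matter beside the failure rate you need to resolve.
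7. Unless that check passes, report failures as output-negative triple-positive cells divided by all triple-positive cells.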